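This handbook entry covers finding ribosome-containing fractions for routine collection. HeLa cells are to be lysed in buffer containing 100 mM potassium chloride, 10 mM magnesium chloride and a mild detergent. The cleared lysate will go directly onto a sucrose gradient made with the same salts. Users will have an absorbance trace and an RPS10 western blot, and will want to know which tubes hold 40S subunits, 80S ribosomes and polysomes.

RPS10 is a suitable marker for this procedure. It misleads after ribosomes are dissociated with EDTA, when in HeLa lysate it leaves the 40S peak and the subunits must be located by rRNA. Here the lysate is untreated and stays in magnesium at ordinary salt throughout. Under these conditions RPS10 runs with ribosomes, so the standard reading applies.

1. Prepare the lysis buffer and gradient with the stated salts. Ribosomes need magnesium to hold together during both extraction and centrifugation.
2. Lyse the cells in the cold with RNase-free reagents, and clear the debris. Stray nuclease cuts the mRNA that links ribosomes and turns polysomes into monosomes.
3. Set aside some cleared lysate as input. It shows that the antibody works and gives the expected band size.
4. Layer the remainder gently and spin with the usual polysome settings for your rotor. A disturbed gradient gives broad peaks.
5. Collect fractions while recording absorbance, allowing for the tubing between detector and outlet. This lets you match each tube to its place on the trace.
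6. Identify the peaks from the top down as soluble material, 40S, 60S, 80S and polysomes. These are native particles, so they appear in their familiar positions.
7. Load an equal share of each fraction beside the input and probe for RPS10. Equal shares preserve the distribution across the gradient, which loading equal protein would distort.
8. Read the blot against the trace. Expect RPS10 in the 40S, 80S and polysome regions, as all three contain small subunits. The blot shows that small subunits are present, while the trace distinguishes the three kinds of particle.

No additional rRNA mapping is needed to justify the marker for this purpose. Label and collect the fractions from the trace and the RPS10 blot as usual.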